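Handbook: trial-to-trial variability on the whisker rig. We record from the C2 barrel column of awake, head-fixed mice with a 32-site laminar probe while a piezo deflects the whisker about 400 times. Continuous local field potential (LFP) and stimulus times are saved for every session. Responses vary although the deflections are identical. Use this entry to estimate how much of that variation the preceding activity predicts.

1. Set aside 30% of trials, so that tuning cannot flatter the score.
2. Use one layer 4 channel, since others are unlikely to help. Reduce each onset-subtracted, 25 ms response to two principal component weights.
3. Compute level: the last 10 ms before onset, averaged, minus the mean 1000–200 ms before onset. Filter causally to prevent response leakage.
4. From two prestimulus seconds, compute power(a–b Hz)/power(1–50 Hz). **Try several lower limits from 1 Hz and upper limits from 5 to at least 40 Hz.** This matters most. The customary 1–5 Hz comes from anesthesia, while waking states also differ at higher frequencies, so it can miss a third of the predictable variance.
5. Predict the weights from level and ratio, using a support vector machine that selects a quintile and returns its mean. Choose each session's band by five-fold cross-validation on training trials, because optima vary.
6. Report test variance explained for that band and 1–5 Hz, naming both. Evidence comes from few animals, so require a gain above two resampling standard errors and no prediction after shuffling.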